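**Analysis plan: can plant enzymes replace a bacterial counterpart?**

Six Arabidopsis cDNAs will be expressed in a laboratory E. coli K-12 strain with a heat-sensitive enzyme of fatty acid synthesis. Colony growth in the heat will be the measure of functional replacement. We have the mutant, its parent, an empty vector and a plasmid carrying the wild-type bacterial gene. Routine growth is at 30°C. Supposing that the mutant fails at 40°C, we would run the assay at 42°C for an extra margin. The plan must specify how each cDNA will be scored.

Growth counts as rescue only at a temperature where the unrescued mutant fails, and we will establish that by observation. Extra heat does not always provide extra margin. In budding yeast without BOI1 and BOI2, certain plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C, which makes 35°C their working restrictive temperature. This is known in the BY4741/2 yeast background and isn't established for bacterial genes. It gives us no prediction for 42°C, so we will look.

1. Grow the mutant and its parent, both carrying empty vector, at 30°C. Use the medium and induction conditions intended for the final assay.

2. Adjust the cultures to equal density and spot identical serial dilutions on three matched plates.

3. Incubate one plate at 30°C, one at 40°C and one at 42°C. Measure the temperature on each shelf, since the two hot conditions are close together.

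4. Photograph all plates at the same time, once the parent has formed clear colonies. Confirm that both strains grow at 30°C.

5. Compare the hot plates. If the mutant fails at 42°C and the parent grows well, adopt 42°C. If the mutant grows at 42°C but fails at 40°C, with the parent healthy, adopt 40°C. Selecting at 42°C in that case would make inactive cDNAs look functional.

6. Spot the six cDNA transformants at the adopted temperature and at 30°C. Put the mutant with empty vector and the mutant with the wild-type gene on every plate.

7. Interpret a hot plate only if the empty-vector control fails and the wild-type control grows. Otherwise, check its temperature and repeat it.

We will report a cDNA as replacing the bacterial enzyme when it supports growth on such a plate, and will give the measured temperature with each result.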